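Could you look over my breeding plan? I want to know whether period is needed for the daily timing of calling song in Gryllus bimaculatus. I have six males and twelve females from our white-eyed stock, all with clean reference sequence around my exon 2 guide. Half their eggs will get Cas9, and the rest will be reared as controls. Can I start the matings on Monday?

First show that all eighteen have two intact copies. A period deletion that removes exon 2 and mimics a knockout is known from one white-eyed colony, and yours may share it. Carriers sequence as wild type because only the intact chromosome amplifies, yet two carriers can produce mutant controls.

Run digital PCR for exon 2 against a single-copy autosomal reference, validating the assay locally. Pair only animals with ratios near 1, since 0.5 indicates a carrier. Treat repeated exon 2 failure with a working reference as a possible homozygous deletion.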